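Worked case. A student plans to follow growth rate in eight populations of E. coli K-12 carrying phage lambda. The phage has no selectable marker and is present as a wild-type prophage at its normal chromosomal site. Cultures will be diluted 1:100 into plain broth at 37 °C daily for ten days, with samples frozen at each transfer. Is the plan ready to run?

An unselected phage is being entrusted to cell division, so consider how it reaches each daughter. Elements that exist as separate copies can be left behind, and repeated passage compounds the loss. This is probably why M13 can disappear from most populations even when it speeds growth and its receptor plasmid is selected. There, adding about 1% uninfected ancestor per transfer can preserve the phage, and direct assays are needed because fast growth can outlast it.

This lambda, however, is part of the chromosome. It is copied and partitioned with the host's own genes, and wild-type lysogens are very stable in ordinary broth without an inducing treatment. Its upkeep needs no new infections.

The plan is ready. The student should transfer by simple dilution, add no fresh hosts, and freeze samples as scheduled.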